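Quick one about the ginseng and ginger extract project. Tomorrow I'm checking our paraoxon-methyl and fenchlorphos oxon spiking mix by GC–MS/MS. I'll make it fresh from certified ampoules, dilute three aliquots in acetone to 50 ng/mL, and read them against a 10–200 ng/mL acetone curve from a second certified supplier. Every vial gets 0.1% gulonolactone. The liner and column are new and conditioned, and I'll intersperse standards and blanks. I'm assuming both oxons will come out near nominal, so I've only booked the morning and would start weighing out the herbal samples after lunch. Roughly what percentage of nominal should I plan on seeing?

The main reason these oxons might read far from nominal is their sensitivity to active sites in the inlet and column. Plant coextractives mask those sites, so an extract measured against a solvent curve can read well above its true concentration. Tomorrow's vials contain no ginseng or ginger, however, and the new liner carries no herbal deposits, so that mismatch does not arise.

Gulonolactone deserves a look because it changes the response and, being very polar, has limited solubility in acetone. It is present at the same level in the same solvent in every vial, so its effect should cancel between aliquots and calibrants. Any water used to dissolve it could in principle promote hydrolysis, but fresh solutions, no added base and a single morning leave little opportunity for that. The protectant can also progressively prime a new liner, causing some early drift, which the interspersed standards would reveal. The blanks cover carryover, and 50 ng/mL sits comfortably within the curve.

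What remains is ordinary uncertainty from the two certificates, dilution of a volatile solvent and injection repeatability, each usually amounting to a few percent. None gives a reason to expect a large bias in either direction.

Plan on about 100% of nominal for both oxons, with the mean of the three aliquots very likely falling around 90 to 110%. The morning booking is reasonable, and weighing the herbal samples can go ahead after lunch.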